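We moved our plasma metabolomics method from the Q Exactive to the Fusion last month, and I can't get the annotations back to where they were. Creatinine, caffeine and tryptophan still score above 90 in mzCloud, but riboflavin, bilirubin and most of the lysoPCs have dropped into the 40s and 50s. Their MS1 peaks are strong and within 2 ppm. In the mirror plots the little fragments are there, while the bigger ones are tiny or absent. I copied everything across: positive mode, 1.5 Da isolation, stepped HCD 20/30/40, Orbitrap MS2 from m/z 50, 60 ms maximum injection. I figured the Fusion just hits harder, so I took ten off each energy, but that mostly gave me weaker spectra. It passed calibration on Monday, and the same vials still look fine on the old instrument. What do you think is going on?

My best bet is the m/z 50 first mass. On the Fusion, HCD fragments above roughly five times the first mass can be poorly detected in the Orbitrap, probably because the whole range isn't transmitted efficiently. Starting at 50 works on a Q Exactive, but here it can cost you ions above about m/z 250. That fits your pattern: precursors up to about m/z 205 are fine, those from 377 upward suffer, and lowering the energy didn't bring the big fragments back.

This may not hold on every Fusion, so test it. Infuse riboflavin and a lysoPC at the original 20/30/40, changing only the first mass from 50 to 70, 85 and 100. Watch the absolute intensities of 243 and surviving 377 for riboflavin, and 184, 478 and 496 for lysoPC 16:0. If the heavier ions recover, start near 85 for one general method. To keep the smaller fragments, split MS2 into two branches by precursor mass, keeping 50 below about m/z 250 and using 85 to 100 above it. The lysoPCs may need 100, which still retains their useful 104 and 184 ions. An automatic scan range is simpler, but check where it actually starts.

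If first mass makes no difference, revisit collision energy. Check whether the old method used normalized energy or absolute eV, bearing in mind that even normalized values don't transfer exactly. Run single energies from 10 to 60 and compare them with your Q Exactive spectra. If large fragments appear and then give way to small ones, center your steps on the best match. Check the MS2 AGC target and actual injection times too, although too few ions should cost you weak peaks across the whole spectrum.

If the heavy ions never appear, and even the precursor is weak at minimum energy, suspect ion transfer. Record the same HCD scan in the ion trap, since a good spectrum there points to the path into the Orbitrap. Check the ion routing multipole pressure and run the full ion optics calibrations, which Monday's pass may not have covered. If that fails, send the paired spectra to service and keep annotating on the Q Exactive meanwhile.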